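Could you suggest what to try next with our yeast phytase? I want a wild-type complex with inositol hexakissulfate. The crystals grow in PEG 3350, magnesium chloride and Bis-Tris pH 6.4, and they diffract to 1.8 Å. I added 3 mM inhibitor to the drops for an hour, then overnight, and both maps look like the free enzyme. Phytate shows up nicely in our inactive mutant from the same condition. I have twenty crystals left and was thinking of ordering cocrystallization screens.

First find the pH at which the compound inhibits best. Measure IC50 at fixed substrate concentration from pH 6.4 to well below the activity optimum. A sulfated mimic can bind about a hundredfold more weakly just 2.5 units away, even where phytate binds, so cocrystallizing near 6.4 could fail too.

Move your existing crystals into fresh, heavily buffered solution at the most inhibitory pH they survive, with inhibitor close to saturation. If that is pH 3.0, start with 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor for 10–25 minutes at 16 °C. Dilute the inhibitor from a 30 mM stock warmed to 42 °C. For cryoprotection, raise PEG to 22% and glycerol to 30%, changing nothing else. Step the pH down gradually if diffraction suffers.

Accept the complex only if an omit map shows the whole ligand, and orient it by its axial sulfate.

This recipe has little testing behind it, and leaving out the magnesium may matter as well, so trust your assay over my numbers.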